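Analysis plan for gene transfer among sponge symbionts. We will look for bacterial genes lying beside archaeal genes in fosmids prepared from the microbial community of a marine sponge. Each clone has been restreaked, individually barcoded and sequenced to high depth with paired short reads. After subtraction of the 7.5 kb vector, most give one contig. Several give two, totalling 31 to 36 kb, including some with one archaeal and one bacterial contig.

No split clone will count as evidence of transfer until its circle is resolved. Two unrelated inserts alternating with two backbones would give the same signal, because short reads merge the backbones and subtraction removes them. Such circles would measure 46 to 51 kb, within lambda's approximate 38 to 52 kb range, so insert size cannot screen them out.

We will first count vector-adjoining contig ends in unfiltered reads and calculate the ratio of median vector depth to median insert depth. Four ends and a ratio near two suggest a double construct, against two ends and a ratio near one for a single insert. These indicators are unvalidated and will only set priorities.

Classification will rest on long-read assemblies retaining vector, with reads bridging each complete backbone into unique flanks. Digestion at a site found only once per backbone must give the predicted fragment number and total size.

Contigs joined without vector will enter the transfer analysis together. Vector-separated inserts will receive independent taxonomy. Unresolved clones will be reported as having unknown linkage and will contribute only within-contig gene neighbourhoods.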